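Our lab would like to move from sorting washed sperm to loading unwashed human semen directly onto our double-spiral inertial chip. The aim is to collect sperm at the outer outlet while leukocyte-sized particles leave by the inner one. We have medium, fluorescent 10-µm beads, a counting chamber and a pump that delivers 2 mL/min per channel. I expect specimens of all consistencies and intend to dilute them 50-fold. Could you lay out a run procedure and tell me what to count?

Plan on about four passes for every highly viscous specimen, returning the outer output to the inlet and discarding the inner output each time. Dilution and one pass will fall short because, in such semen, 10-µm beads shift outward and mostly exit with the sperm, even at 50-fold. The sperm hold their normal position, which makes the run look successful if you count only them.

1. Let the specimen liquefy and measure the thread it forms when dripping. Call it low viscosity up to 2 cm, intermediate at 2–4 cm, and high beyond 4 cm.
2. Check your setup with a spare aliquot of the most viscous specimen. Spike beads into it at working dilution and into plain medium, and run each once at the same flow. A much larger share of beads at the sperm outlet with semen shows that you have the problem.
3. Dilute 50-fold, for example 1 mL of semen into 49 mL of medium. Four passes leave about 3 mL of that, so prepare more if this would not keep you above the system's dead volume.
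4. Run at 2 mL/min per channel. For a low-viscosity specimen, one pass is enough.
5. For a high-viscosity specimen, discard the inner collection and rerun the outer one until you have made four passes. Expect poor separation on the first one or two, and keep going, because it then recovers.
6. Count beads and sperm in the input and the final product, multiplying each concentration by its volume. Divide final by input totals to get bead carryover and sperm recovery. You should keep most sperm and remove nearly all beads, though slightly fewer than four passes remove from low-viscosity semen.

Intermediate specimens show the bead shift too, but the rescue is established only at high viscosity. Start them on the same four passes, and use their carryover and recovery counts to decide whether to keep that schedule.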